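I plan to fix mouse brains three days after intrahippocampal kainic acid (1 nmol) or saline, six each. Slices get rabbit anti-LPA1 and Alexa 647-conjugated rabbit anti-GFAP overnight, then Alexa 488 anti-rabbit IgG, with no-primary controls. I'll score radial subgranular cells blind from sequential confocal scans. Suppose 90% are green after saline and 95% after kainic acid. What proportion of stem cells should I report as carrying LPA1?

Both of your primary antibodies are rabbit IgG, and that determines what the green channel shows. Conjugating anti-GFAP to Alexa 647 doesn't hide it from an anti-rabbit secondary, so the Alexa 488 antibody will bind it as well as the anti-LPA1. Radial stem cells are rich in GFAP, which means they should turn green whether or not they carry the receptor. That alone could give 90% and 95%, and the slight rise after kainic acid could simply reflect increased GFAP.

Your controls wouldn't reveal this. Leaving out both primaries removes the antibody causing the problem, and sequential scanning only limits spectral bleed-through, whereas here the green dye really is on the GFAP filaments. To see the artefact, omit only anti-LPA1, keeping the conjugated anti-GFAP and the secondary. I would expect green radial processes and green astrocytes.

The simplest fix is chicken or goat anti-GFAP with cross-adsorbed secondaries. Alternatively, complete the LPA1 and secondary steps first, block the secondary's free binding sites with normal rabbit serum, and then add the conjugated anti-GFAP. Either way, include the control lacking only anti-LPA1 and, ideally, Lpar1 knockout tissue to check specificity.

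You shouldn't report any proportion from this staining. The cells may well carry LPA1, but these percentages can't tell you how many do, so change the protocol before using the sections.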